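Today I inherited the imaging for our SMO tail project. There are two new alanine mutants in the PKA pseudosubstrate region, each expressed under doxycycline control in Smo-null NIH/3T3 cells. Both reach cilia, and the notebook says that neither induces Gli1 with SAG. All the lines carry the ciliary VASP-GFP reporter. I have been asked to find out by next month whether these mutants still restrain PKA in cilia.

I must measure phospho-VASP and Gli1 as separate outcomes for each mutant, alongside null, wild-type and A635S cells. Assuming high phosphorylation from the notebook's Gli1 results would be unsafe, since W622A/R632A/R633A also fails at transcription but still lowers the reporter.

A635S, meant to convert the pseudosubstrate into something PKA phosphorylates, gives me a benchmark for reduced suppression, which may be only partial. Other groups' results are mixed, so I will verify that benchmark here. If either new mutant stains weakly, I will record suppression without transcription and make no claim that PKA binding is normal.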